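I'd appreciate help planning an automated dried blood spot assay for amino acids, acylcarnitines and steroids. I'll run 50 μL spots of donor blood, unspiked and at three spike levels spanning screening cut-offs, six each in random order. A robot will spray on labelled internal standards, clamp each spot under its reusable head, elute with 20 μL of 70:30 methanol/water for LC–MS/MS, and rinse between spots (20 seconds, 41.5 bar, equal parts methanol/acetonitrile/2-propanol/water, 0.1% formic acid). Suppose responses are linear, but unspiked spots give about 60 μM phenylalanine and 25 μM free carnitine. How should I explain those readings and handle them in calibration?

Unspiked donor blood is not a blank. Phenylalanine and free carnitine are normal blood constituents, at roughly 40–90 μM and 20–50 μM respectively in healthy adults. Your readings of 60 and 25 μM are just what the donor's own blood should give.

With a reusable clamp head, it is natural to wonder about residue from the preceding spot. But if your top phenylalanine level were, say, 600 μM, producing 60 μM would take 10% carryover, and far more after a lower spike. Both compounds are small, polar and readily soluble in your pressurized aqueous-organic rinse, so retention on that scale is implausible. Even 0.5% would add only about 3 μM after the highest spot. Your order is also random, so carryover would give erratic readings that tracked the previous sample and nearly vanished after another unspiked spot. It would not give consistent, physiological values for both analytes.

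Treat the readings as endogenous concentrations and calibrate by standard addition. For each analyte, plot the ratio of analyte to internal standard against added concentration, including the unspiked spots at zero addition. Fit the line without forcing it through the origin, using weighting if the scatter grows with concentration. The intercept divided by the slope estimates the donor's own concentration.

Then assign each calibrator its total concentration, endogenous plus added. A 100 μM phenylalanine spike becomes about 160 μM, and a 50 μM carnitine spike about 75 μM. Calculate spike recovery as the spiked result minus the unspiked result, divided by the amount added. Do not subtract the donor's baseline from patient results, because screening cut-offs refer to total concentrations.

Use one well-mixed blood pool for each calibrator set, choose the spikes with those totals in mind, and determine the baseline afresh whenever you change donor.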